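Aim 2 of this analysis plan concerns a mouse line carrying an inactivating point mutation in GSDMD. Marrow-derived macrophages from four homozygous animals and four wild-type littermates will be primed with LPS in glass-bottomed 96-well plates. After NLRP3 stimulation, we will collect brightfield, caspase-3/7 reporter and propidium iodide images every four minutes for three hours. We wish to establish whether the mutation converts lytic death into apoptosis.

The usual first choice would be to add nigericin and count swollen or reporter-positive cells. Both counts can mislead. Nigericin may balloon mutant cells whose apoptotic caspases are active, probably osmotically, and pyroptosis also activates the reporter.

We will therefore stimulate with 5 mM ATP and time the interval from reporter onset to propidium iodide entry. Intervals clearly exceeding littermate values, with shrinkage and fragmentation, will denote apoptosis. Littermate-like intervals with swelling will denote primary lysis.

Since laboratories disagree about this effect, the operator will verify it on a preliminary plate containing both triggers.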